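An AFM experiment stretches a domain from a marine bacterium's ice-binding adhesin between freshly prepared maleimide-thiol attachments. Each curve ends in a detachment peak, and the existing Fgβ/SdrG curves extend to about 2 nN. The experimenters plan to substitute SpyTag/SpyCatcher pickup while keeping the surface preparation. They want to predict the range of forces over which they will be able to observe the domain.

Links in series bear equal tension, so approximately F(detachment) = min[F(handle), F(tip anchor), F(surface anchor)].

Strengthening the handle cannot lower this minimum if the other terms stay fixed. However, stretching promotes hydrolysis of the anchors' succinimide rings, strengthening them. Reversible pickup permits repeated stretching, so its highest forces probably reflect opened rings. Covalent pickup loads each tether once, giving F(detachment) ≈ F(closed-ring anchor).

Therefore, expect a ceiling below 2 nN. Because this explanation is inferred, check it by pulling the same covalent construct with untreated and pre-hydrolyzed anchors at matched loading rates.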